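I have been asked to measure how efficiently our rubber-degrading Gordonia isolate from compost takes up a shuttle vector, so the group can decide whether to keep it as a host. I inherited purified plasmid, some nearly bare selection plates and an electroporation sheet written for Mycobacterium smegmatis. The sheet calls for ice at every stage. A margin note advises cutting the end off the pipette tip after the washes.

Needing a cut tip makes me suspect clumps. Cold washing can aggregate some actinomycetes, probably limiting DNA access, so repeating this sheet might make me reject a usable host. I will wash half a culture at room temperature and half cold, match densities, and ice both equally just before pulsing. Then I will compare microscopic clumping and transformants per microgram, corrected for the fraction plated. I am extrapolating from slender evidence in Nocardia, so I will repeat with fresh cultures and let this isolate's behavior choose the temperature.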